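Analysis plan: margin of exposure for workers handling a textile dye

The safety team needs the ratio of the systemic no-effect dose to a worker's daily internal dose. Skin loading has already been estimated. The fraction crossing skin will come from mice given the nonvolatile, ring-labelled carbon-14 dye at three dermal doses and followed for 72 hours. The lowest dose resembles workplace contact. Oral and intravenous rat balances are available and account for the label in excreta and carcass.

The margin depends on counting all absorbed label, including any exhaled. Rat balances cannot exclude CO₂ formation in mice, whatever the label position, and oral mouse results cannot limit it after skin contact. Missing a quarter of absorbed label, which is possible at low dermal doses, would inflate the margin by a third. Support for that magnitude is slight, so exhalation will be measured at every dose.

Mice will be housed singly in sealed flow-through chambers with dose sites protected. Exhaust will cross paired isopropanol traps and then paired 1 N NaOH traps, on ice, changed at 4, 8, 12, 24, 48 and 72 hours.

The absorbed fraction F is the label in urine, cage rinse, feces, gut contents, tissues, carcass, CO₂ and exhaled volatiles, divided by applied label. Washed dose-site skin will be listed separately as potentially absorbable.

Margin = systemic no-effect dose ÷ (daily skin dose per kilogram × F).

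Recovery should be 90–110%, with any shortfall also compared with F. Margins derived without air collection will be flagged as potentially too reassuring.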